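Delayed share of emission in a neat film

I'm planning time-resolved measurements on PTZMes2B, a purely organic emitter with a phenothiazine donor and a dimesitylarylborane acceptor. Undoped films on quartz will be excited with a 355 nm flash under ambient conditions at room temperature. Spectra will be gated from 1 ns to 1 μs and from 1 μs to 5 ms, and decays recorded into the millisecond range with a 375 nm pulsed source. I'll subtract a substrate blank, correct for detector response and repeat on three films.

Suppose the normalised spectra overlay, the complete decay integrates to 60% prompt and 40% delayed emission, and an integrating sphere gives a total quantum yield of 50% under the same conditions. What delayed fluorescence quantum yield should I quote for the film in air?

A window extending to 5 ms is long enough to collect phosphorescence as well as delayed fluorescence, so it is worth asking whether all of that 40% comes from the singlet state. For phosphorescence to alter the number, direct triplet emission would have to compete with both reverse intersystem crossing and nonradiative loss.

That is unlikely in this film. Radiative triplet decay in an organic molecule without heavy atoms typically takes tens of milliseconds to seconds. A twisted donor–acceptor emitter of this kind should have a small singlet–triplet gap, allowing triplets to return to the singlet in roughly microseconds at room temperature. Any that linger are exposed to oxygen and can migrate to quenching sites in the neat film.

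Your spectra point the same way. A substantial phosphorescence contribution would usually give the late spectrum a red shift, a shoulder or a different shape, whereas yours overlays the prompt one. A nearly degenerate triplet could have a similar spectrum, but such a small gap would also favour thermal return to the singlet over slow phosphorescence. It is therefore reasonable to assign the delayed component to delayed fluorescence.

Because the fractions come from integrating the complete decay, and the total yield was measured under the same conditions, you can multiply them directly:

Φ(delayed) = 0.40 × 0.50 = 0.20

Φ(prompt) = 0.60 × 0.50 = 0.30

**Quote a delayed fluorescence quantum yield of 20% for the neat film in air at room temperature**, alongside the prompt yield of 30% and the total of 50%. Give the excitation wavelength and the spread across your three films with it.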